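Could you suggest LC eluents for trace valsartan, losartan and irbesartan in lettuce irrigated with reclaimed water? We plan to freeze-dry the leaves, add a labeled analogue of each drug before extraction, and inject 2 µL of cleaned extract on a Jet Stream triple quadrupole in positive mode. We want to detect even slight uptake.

Losses during cleanup would be most people's first concern, but your labeled analogues will track those.

The open question is the additive, which tends to get chosen from ion polarity alone. That shortcut is unreliable, since the same substitution can be trivial for one set of molecules and decisive for another. Positive mode would steer you to formic acid, and slight uptake might then pass for none.

Begin with 1 mM ammonium fluoride. With your source design, most sartans yield roughly tenfold more [M+H]+ in it than in 0.1% formic acid, whereas acidic herbicides and perfluorinated acids in negative mode differ by only 20–40%. This is unexplained, rests on limited evidence, and may not hold fully in leaf extract.

Compare the two additives using replicate 5–10 ng/mL standards, with wide acquisition windows and a good flush between. Repeat with spiked and unspiked lettuce extract. The spike should give 80–120% of its area in solvent. Keep fluoride if the weaker transition reaches a signal-to-noise ratio of 10 at a lower concentration in that extract.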